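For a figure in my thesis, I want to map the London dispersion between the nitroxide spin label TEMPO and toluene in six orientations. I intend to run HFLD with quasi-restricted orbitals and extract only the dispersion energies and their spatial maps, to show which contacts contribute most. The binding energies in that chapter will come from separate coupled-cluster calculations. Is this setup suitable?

An HFLD energy consists of two separate terms, and the choice of reference mainly affects the Hartree–Fock one while barely changing dispersion. When you need total interaction energies, it is best to take that term from unrestricted Hartree–Fock by default, inspect ⟨S²⟩ and check against CCSD(T).

Your figure never uses that term. It needs only dispersion, which requires a restricted determinant anyway, so comparing reference energies would add nothing. Define the nitroxide and toluene as your fragments, use identical settings for all six orientations, and make the maps with quasi-restricted orbitals as planned.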